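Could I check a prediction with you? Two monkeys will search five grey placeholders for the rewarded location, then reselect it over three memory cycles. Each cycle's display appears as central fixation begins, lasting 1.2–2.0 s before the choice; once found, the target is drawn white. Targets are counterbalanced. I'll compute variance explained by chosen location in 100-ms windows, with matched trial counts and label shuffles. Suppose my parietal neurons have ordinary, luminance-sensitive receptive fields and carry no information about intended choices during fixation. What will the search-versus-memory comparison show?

Variance explained by chosen location rises whenever firing differs consistently between choices, whatever the cause. So what is on the screen during fixation? In search, there are five identical grey placeholders. Their onset drives a response, but it is the same whichever location is chosen, so it explains nothing.

In memory cycles, though, the target is already white, and it is also the location the monkey will choose. A luminance-sensitive neuron will fire differently when that item falls in its receptive field, and that sorts its responses by choice. Would your controls remove this? Counterbalancing moves the white item and the choice together, matching trial counts leaves the link intact, and shuffling breaks it, so the visual effect will pass as significant.

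I would expect chance-level values in search and clear location selectivity in memory, starting roughly 50–100 ms after display onset and perhaps lasting through fixation. It would look like memory coding in neurons that have none. Keep all five placeholders grey until the choice is made.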